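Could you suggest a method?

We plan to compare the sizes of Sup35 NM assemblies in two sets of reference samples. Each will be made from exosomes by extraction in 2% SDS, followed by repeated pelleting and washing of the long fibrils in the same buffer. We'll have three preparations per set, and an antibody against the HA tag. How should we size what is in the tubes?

The usual choice, semi-denaturing agarose electrophoresis (SDD-AGE), sees some forms better than others, and such methods can overlook part of a mixture. X-ray scattering, for instance, can miss β-sheets that lack their customary peak. With whole exosomes, SDD-AGE can conceal differences in small oligomers that cross-linking before detergent would expose.

That requires small or SDS-sensitive species to be present, and your washes remove them. Only long, resistant polymers remain, so go ahead with SDD-AGE. Load equal NM in unboiled sample buffer, run 1.5% agarose containing 0.1% SDS, and blot for the tag. Slower smears indicate longer polymers.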